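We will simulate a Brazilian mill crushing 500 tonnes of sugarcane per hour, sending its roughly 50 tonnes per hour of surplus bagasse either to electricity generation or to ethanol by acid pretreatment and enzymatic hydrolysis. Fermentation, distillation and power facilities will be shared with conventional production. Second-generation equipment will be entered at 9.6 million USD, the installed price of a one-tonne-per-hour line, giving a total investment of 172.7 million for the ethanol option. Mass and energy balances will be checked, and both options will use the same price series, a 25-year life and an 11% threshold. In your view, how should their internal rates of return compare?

Imagine we finish with every balance closed and identical prices for both options, yet recommend the wrong investment. What could those checks have missed? They never test whether the equipment we paid for is large enough for the flow we simulated. Here we have priced a one-tonne-per-hour line and are feeding it fifty.

Ordinary uncertainty in an early cost estimate might be 30 to 50%, or a few million on 9.6, which would barely move the return. The capacity mismatch is much larger. With the usual six-tenths rule, we multiply 9.6 million by 50 to the power 0.6 and get roughly 100 million. An exponent of 0.7 gives roughly 150 million, and fifty separate lines would cost 480 million. Sharing fermentation, distillation and power doesn't remove the need for full-sized pretreatment and hydrolysis.

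Our total therefore rises from 172.7 million to roughly 265 to 310 million, with no added revenue. With level cash flows over 25 years, an apparent return of 15%, for illustration, would fall to about 7 to 9%. Earning 11% on the missing capital alone takes roughly 11 to 16 million more each year.

Could the extra ethanol cover that? As rough assumptions, a season supplies 200,000 tonnes of bagasse, yielding 25 to 50 million litres depending on moisture and conversion. At 0.50 USD per litre, we gross 12 to 25 million. We then subtract perhaps 5 to 10 million in forgone electricity, plus several million for enzymes and chemicals. Only favourable yields and prices would leave enough.

As entered, the model will inflate the ethanol return and may show it matching or beating electricity. Properly sized, we should expect electricity to have the higher return, with ethanol likely below 11%. Whether electricity itself clears the threshold depends on its capital cost and tariff. We should recost the second-generation section at 50 tonnes per hour, including capital-linked maintenance, and rerun with exponents from 0.6 to 0.8.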